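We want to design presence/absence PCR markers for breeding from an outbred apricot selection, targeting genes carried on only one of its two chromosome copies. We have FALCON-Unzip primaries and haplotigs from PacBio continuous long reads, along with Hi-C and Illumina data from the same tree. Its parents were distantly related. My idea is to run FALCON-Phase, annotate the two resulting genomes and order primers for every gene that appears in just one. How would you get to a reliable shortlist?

Make FALCON-Phase retain whole haplotigs before you choose any markers. Its default placement keeps only aligned spans, so mincing can discard haplotype-specific ends, possibly several percent of the assembly. Some of your best targets could disappear, while other genes could look falsely absent from one copy. Chaining alignments cannot recover anything beyond the outermost match.

1. Run Merqury with the Illumina reads. Missing k-mers at half the homozygous depth represent missing heterozygous sequence. If there are many, consider assembling the reads containing them with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. Run purge_dups with cutoffs from your depth histogram. Purge the resulting haplotigs again, rename them after their primaries, and record total length and k-mer completeness.

3. Edit the script that turns alignment coordinates into placements so that every placed haplotig starts at zero and ends at its full length. Keep using the alignment to locate it on the primary. Skip this edit only if a default run loses little.

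4. Rerun placement and mincing. The minced total should nearly equal the combined input once unplaced haplotigs are accounted for. Then map the Hi-C reads and phase.

5. Emit both formats. Scaffold and annotate the pseudohaplotypes, but find candidates by aligning unzip-style haplotigs to the phased primaries. Pseudohaplotypes copy primary sequence wherever a haplotig is lacking, which can make a hemizygous gene appear on both copies.

6. Repeat Merqury on both phases together. The missing heterozygous peak should barely grow. Check duplicated k-mers and BUSCO genes within each phase.

Evidence for the edit is limited, and retaining an end does not prove its position or phase. Order primers only for candidates with roughly half the usual read depth and reads spanning the breakpoints, because incomplete haplotigs also mimic gene loss.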